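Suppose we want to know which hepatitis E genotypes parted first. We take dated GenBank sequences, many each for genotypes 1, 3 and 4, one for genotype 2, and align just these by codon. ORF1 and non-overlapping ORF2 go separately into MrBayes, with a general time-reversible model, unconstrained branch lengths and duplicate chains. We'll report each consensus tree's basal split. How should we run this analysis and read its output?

The first thing to check is what in this analysis could locate the root. A time-reversible model with unconstrained branch lengths gives exactly the same likelihood wherever the root sits, and the sampling dates go unused. MrBayes therefore estimates an unrooted tree and, by default, draws it from the first sequence in your alignment. Duplicate chains can converge perfectly, and both ORFs can show the same basal split, simply because the files are in the same order. More genotype 2 sequences would shorten its long terminal branch, but would add no rooting information under this model.

A clock could supply that information, although saturation limits it. At roughly 0.001 substitutions per site per year, thirty years of sampling spans about 0.03 substitutions per site. Genotypes differ at roughly a quarter of their sites, mostly third codon positions that have probably changed repeatedly. The dates would therefore be extrapolated tenfold or more, and modest rate differences between human and zoonotic lineages could move the root. An outgroup has a related weakness, since rat hepatitis E virus differs at roughly half its sites and could attract the lone genotype 2 branch.

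As planned, the analysis cannot tell you which genotypes parted first, so don't report the displayed basal split. It can tell you which of three unrooted groupings is supported, most likely 1 and 2 against 3 and 4, but that leaves five branches on which the root could fall. Remove the ORF1 hypervariable region, screen for recombination, and partition by codon position with gamma rate variation. Then run a tip-dated relaxed clock, checking temporal signal by shuffling dates, and separately root conserved amino acid alignments with outgroups such as moose and rat viruses. Report the posterior probability of each root position, and call the order unresolved if the methods or ORFs disagree.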